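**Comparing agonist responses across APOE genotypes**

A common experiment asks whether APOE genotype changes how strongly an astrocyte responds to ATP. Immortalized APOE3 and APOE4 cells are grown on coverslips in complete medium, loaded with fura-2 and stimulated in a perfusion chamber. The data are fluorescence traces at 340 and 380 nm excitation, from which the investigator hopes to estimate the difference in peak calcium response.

Most people begin by washing the cells into clear imaging saline. That wash changes the response being measured. Within 2-5 minutes of losing serum, APOE3 cells increase calcium entry and store release until their peaks match those of APOE4 cells, which hardly change. A gap of about 2.5-fold disappears, and neither hurrying nor waiting overnight preserves it.

Record instead in phenol-red-free DMEM containing 10% fetal bovine serum from one lot, at pH 7.4 and 37°C. After loading, wash two or three times in this medium and allow 20-30 minutes in it for de-esterification. Take a baseline, then apply 100 µM ATP prepared in the same medium. Subtract background at each wavelength, calculate R = F340/F380, and report the peak rise above rest.

Make withdrawal a separate condition by giving parallel coverslips five minutes in saline or medium with lipoprotein-deficient serum. Test the genotype-by-medium interaction across at least three passages. Because the evidence rests on a single pair of lines, verify that five minutes back in complete serum lowers APOE3 peaks again, and repeat with another lot.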